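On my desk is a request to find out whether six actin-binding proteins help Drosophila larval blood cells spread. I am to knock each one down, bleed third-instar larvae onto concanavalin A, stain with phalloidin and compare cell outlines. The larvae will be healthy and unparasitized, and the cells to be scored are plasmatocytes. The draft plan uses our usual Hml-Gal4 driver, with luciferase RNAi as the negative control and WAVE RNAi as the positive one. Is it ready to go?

The whole screen will be judged by its positive control, so I need one that changes the shape of the cells I am scoring.

I remember where WAVE lets people down. In wasp-induced larval lamellocytes, WAVE or Arp2/3 knockdown leaves the cells looking normal, and a working screen can look like a failure. For those cells I would drive RNAi with Tep4-Gal4 and use frl, Rac2 or Cdc42 as the control, since knocking down any of them makes lamellocytes stellate.

But this request is about plasmatocytes, and WAVE knockdown does deform plasmatocytes. It gives me just what I need, a visible shape change in the cell type being measured. Hml-Gal4 is a standard driver for those cells, so I have no reason to replace it either. Luciferase RNAi supplies the normal outline against which to compare each candidate.

The draft is right as written. I will cross Hml-Gal4 to the six candidates, luciferase RNAi and WAVE RNAi, then spread and measure the plasmatocytes as usual.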